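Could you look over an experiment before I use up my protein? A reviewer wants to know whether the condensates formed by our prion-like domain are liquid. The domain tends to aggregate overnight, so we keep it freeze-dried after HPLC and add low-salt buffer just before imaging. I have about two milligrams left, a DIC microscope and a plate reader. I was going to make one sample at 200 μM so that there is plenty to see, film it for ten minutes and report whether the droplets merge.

A single movie at 200 μM could have you reporting solid particles when the same protein fuses readily at a fraction of that concentration. Heavily loaded sticky domains can halt as minute droplets that merely adhere. They can even look less turbid, so a faint sample is no reason to add powder.

Spend the protein on small wells instead. Find the least that produces droplets, then go up by factors of two. Correct every well to one pH, since HPLC acid comes along with the powder. Film at matched ages, and choose the well where droplets are large and contacts most often end in merging. Expect a tight range, possibly well below peak cloudiness.

If a strong sample stalls, halve its concentration with identical buffer and give it several minutes. It may cloud up as droplets enlarge, though merging could take another halving. Track thioflavin T in parallel and finish filming before it rises.

This pattern is not well established across proteins, so let your own series decide, and show the reviewer all of it.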